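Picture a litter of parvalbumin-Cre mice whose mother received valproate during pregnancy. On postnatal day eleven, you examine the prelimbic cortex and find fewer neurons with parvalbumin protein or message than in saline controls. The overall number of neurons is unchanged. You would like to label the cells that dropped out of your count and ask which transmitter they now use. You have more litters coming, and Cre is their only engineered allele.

You might think that losing parvalbumin puts those cells beyond a Cre-dependent virus. But the virus responds to Cre protein, and that can outstay the marker. So stain for Cre itself, in pups of the age you will inject, against parvalbumin protein and then against its message. Do exposed pups have the usual number of Cre cells, with more of them lacking parvalbumin? Then inject a fast herpes simplex reporter right away, and count the parvalbumin-negative cells it labels. We don't know how long this window stays open, so stain again before trying older animals.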